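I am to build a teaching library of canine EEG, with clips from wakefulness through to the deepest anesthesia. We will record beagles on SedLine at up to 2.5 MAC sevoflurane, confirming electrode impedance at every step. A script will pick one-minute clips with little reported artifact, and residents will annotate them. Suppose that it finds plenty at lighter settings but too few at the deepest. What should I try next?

The obvious suspect would be poor electrode contact, but the impedance checks at every step should already have caught that.

What bothers me more is that software judges the quality of a signal which I am deliberately driving towards nothing. A quality check may be unable to tell a quiet source from a failed recording, perhaps because background noise dominates both. Selecting for cleanliness then selects against quietness.

My quiet source is the suppressed cortex. The script could pass over the flattest minutes, leaving residents to learn that deep anesthesia looks busier than it is. Recording more dogs would only feed the same filter.

SedLine does sometimes label heavy suppression as artifact in motionless dogs. On thin evidence, average artifact at peak suppression exceeds the awake level with sevoflurane, yet falls below it with isoflurane and propofol, for unknown reasons. So I can't simply collect high-artifact clips instead, or assume that the clean ones show lighter anesthesia.

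My next move would be to open the rejected minutes with raw EEG, suppression ratio and muscle activity side by side. Nearly flat clips with quiet muscles and acceptable impedance go in as probable suppression, while those with high muscle activity get set aside as probable movement. I'll give the accepted clips the same inspection before any receives a depth label.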